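**Handout: Signals that change address**

Even on ice, plasma cells release some antibody. When they are loaded together into nanovials, small open cups that catch each occupant's secretions, some of it drifts into other cups. Cells that secreted none of that antibody then score as positive.

On a smaller scale, certain probes mark a protein's zinc site through an exchangeable sulfur–sulfur bond. A thiol on an adjacent subunit can take over the probe, leaving the real target faint. The mechanisms differ, but each marker remains just as detectable in the wrong place.

**Exercise**

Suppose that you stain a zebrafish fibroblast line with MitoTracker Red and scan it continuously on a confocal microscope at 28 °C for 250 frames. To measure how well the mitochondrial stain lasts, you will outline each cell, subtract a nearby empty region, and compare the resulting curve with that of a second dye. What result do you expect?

**Solution**

Mitochondria correspond to the secreting cell or true target. The other cup, or adjacent subunit, is the endoplasmic reticulum (ER), which is known to collect fluorescent dye from light-damaged mitochondria in some cultured cells. A cell outline adds the two together.

If that happens in these fibroblasts, the curve will decline more slowly than useful signal and might first rise. The leakier dye could appear superior.

To find out, segment mitochondria anew in each frame and plot their background-subtracted intensity beside the whole-cell values, both normalized to the start. Redistribution should leave the whole-cell curve higher; confirm it with line profiles against an ER marker. Compare dyes by frames to 20% mitochondrial loss, and give off-target staining and swelling their own scores.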